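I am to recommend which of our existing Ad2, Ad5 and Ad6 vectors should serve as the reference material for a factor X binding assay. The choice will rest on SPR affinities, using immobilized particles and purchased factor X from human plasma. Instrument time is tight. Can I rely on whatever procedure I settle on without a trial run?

The obvious move is to inject one stock over all three and choose from the fitted constants. But plasma factor X can skew SPR on certain adenovirus types, so I could end up selecting our reference on an artifact. The warning is thinly documented and doesn't settle which types are vulnerable.

Without a trial, I can rely on GGACK being an irreversible inhibitor of factor Xa, and on 125 µM for 30 minutes on ice, followed by dialysis, being a workable preparation. I cannot assume that Xa causes the interference, that treatment will help our lot, or that binding will be unchanged.

My first session must therefore be the trial. I will dialyze treated and mock portions separately, measure them at 280 nm, and inject each repeatedly on fresh surfaces of all three candidates. A stable mismatch leaves that affinity open, and trouble with both sends me to protease, aggregation and surface checks. I will recommend a reference only after stable agreement or, if just the treated portion behaves, from treated measurements of all three.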